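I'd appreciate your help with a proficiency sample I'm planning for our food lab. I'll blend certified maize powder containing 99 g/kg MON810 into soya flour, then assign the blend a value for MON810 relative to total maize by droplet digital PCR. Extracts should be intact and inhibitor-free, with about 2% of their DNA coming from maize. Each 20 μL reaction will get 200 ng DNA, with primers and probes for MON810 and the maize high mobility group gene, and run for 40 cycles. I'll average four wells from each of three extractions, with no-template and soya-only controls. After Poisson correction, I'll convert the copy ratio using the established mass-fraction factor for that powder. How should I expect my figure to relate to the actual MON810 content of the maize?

Your blend differs from the certified powder mainly in being surrounded by soya, so the question is whether that affects the two maize targets unequally. Soya and maize may yield quite different amounts of DNA per gram, which would matter if you were reporting against total flour. Here, both MON810 and the high mobility group gene come from the same maize powder, so its overall recovery cancels. Soya DNA adds to neither count, and your soya-only control checks for stray maize that would inflate the denominator.

The conversion is another place where cancellation could fail. Embryo and endosperm carry different proportions of the transgene, so the relation between copy ratio and mass fraction varies among maize materials. However, your factor belongs to this very powder. Blending doesn't change its tissue composition, and soya would have to alter recovery selectively from particular maize tissues or from the modified particles to shift the ratio. That is unlikely to be appreciable with finely milled, well-mixed material.

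Dilution does reduce the number of copies counted. Each well gets about 4 ng of maize DNA, or roughly 1,500 reference copies. Assuming a copy ratio of about 4–5%, that gives roughly 60–75 MON810 copies, of which perhaps 60% end up in accepted droplets. Counting error is therefore around 15% per well, but twelve wells give roughly 500 positives and bring it down to about 5%. This adds scatter without a meaningful bias.

You should expect your figure to agree with the actual content, close to 99 g/kg of maize, or 9.9%, regardless of the dilution in soya. Counting alone gives a rough 95% interval of 90–110 g/kg. The uncertainty of your assigned value should also include the conversion factor, variation between extractions and blend homogeneity, but no correction for the soya is needed.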